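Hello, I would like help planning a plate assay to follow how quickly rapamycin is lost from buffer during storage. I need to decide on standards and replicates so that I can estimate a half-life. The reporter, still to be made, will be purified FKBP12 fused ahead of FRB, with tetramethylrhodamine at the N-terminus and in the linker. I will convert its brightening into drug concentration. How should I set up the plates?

Change the reporter first to a single N-terminal ATTO520, followed by FRB, an unlabelled linker and FKBP12. Your half-life depends on resolving concentrations, and your draft gives away response. A second dye in this linker lowers the fold change, however useful double labelling can be in antibody sensors. With one dye, FRB-first beats FKBP12-first, and ATTO520 beats tetramethylrhodamine.

Even then, expect only about 1.5-fold brightening in albumin-containing buffer. Run rapamycin standards and solvent-only wells with the revised protein, then choose your replicate number from the scatter within that modest window.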